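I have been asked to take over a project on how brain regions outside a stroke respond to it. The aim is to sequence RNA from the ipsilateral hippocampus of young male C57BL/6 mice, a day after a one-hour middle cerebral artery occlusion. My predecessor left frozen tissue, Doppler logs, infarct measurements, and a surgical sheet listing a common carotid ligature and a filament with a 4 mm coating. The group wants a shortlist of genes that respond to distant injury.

These samples come from whatever tissue the operation happened to starve or spare. The hippocampus depends largely on the posterior cerebral artery, and in something like half of these mice that vessel has no basilar connection. The ligature could therefore have infarcted my supposedly distant tissue, roughly doubling the total lesion. I might end up listing genes from dying hippocampus.

The Doppler logs cannot reassure me, since they sample middle cerebral territory. Unless posterior histology survives for these animals, I need new tissue.

I will keep the common carotid flowing and enter by the external carotid stump. That alone won't suffice, because a 4 mm coating can itself seal the posterior artery's origin. I will switch to 1.5 mm. I also need a releasable pterygopalatine tie for the hour, or collateral blood will make the strokes inconsistent. I should see flow fall by more than 80%.

I shouldn't assume success, as the evidence is sparse and other labs' experience is mixed. Before sequencing anything, I will section pilot brains through the hippocampus and thalamus, and revisit the coating and carotid patency if either is infarcted.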